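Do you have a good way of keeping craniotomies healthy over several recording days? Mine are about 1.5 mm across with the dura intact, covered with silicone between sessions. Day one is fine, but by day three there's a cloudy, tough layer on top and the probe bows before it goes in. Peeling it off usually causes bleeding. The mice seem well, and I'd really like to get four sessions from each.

That sounds like ordinary dural thickening with fibrous regrowth, and four sessions is realistic. I'd stop peeling, since bleeding encourages more growth, and make a small nick at the entry point instead. Use a fresh 30 gauge needle under saline, avoiding vessels, with brief isoflurane and time to recover before recording. Saline-soaked gelatin sponge will stop any oozing.

To slow the regrowth, keep the dura wet throughout each session, rinse away all blood with sterile saline, and apply a soft silicone gel such as Dura-Gel. Probes pass through it, so it can stay in place all week under a protective cap, sparing the dura daily irritation. Record on consecutive days, starting the day after surgery.

Sharpening silicon probe tips on a micropipette grinder also helps considerably. Enter close to perpendicular, advance at about 2 to 5 µm/s, and back off as soon as the shank bows.

A firm, adherent sheet fits fibrosis, whereas pus, odor or swelling suggests infection and needs your vet, even if the mouse seems well. If day three remains difficult, open two smaller craniotomies, about 0.5 to 1 mm each, two days apart and use each twice, provided your targets and protocol allow it.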